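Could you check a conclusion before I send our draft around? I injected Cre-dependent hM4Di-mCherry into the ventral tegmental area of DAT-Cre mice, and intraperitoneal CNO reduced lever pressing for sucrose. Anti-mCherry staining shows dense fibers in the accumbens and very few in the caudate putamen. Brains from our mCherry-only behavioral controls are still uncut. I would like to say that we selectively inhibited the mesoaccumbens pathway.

Hold that claim. Your stain locates the receptor, and axons carrying too little to detect, even with antibodies, can still lose output when CNO inhibits their cell bodies.

Cut the control brains and map projections from their unfused mCherry. Confirm comparable vectors, injections, expression times and labeled cell bodies, then stain and image matched striatal sections identically. Treat any additional territory in the controls as potentially affected. If the maps agree, you can claim preferential accumbens targeting. Until then, write: "Receptor staining was concentrated in the accumbens, but inhibition may have included dorsal striatal projections."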